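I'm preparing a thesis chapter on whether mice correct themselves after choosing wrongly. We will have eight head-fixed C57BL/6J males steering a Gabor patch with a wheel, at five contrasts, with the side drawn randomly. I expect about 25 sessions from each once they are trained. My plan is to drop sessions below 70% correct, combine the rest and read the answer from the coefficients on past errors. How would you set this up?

The standard combined fit will show mice repeating errors, even with poor sessions removed, and that hides a tendency to switch on engaged trials. The likely culprit is stretches within sessions when a mouse ignores the patch and favours one side.

1. Regress each mouse's choices on bias, contrast and seven within-session lags of rewarded and unrewarded choices, coded separately as right +1, left −1 and otherwise zero. Negative error weights mean switching.
2. Estimate engagement on every trial. A GLM-HMM, a hidden-state model of choices, will serve. Use stimulus and bias inputs and multiple starts, beginning with two states and comparing one to four on held-out sessions.
3. Label as engaged the states with steep psychometric curves. Try a 0.8 posterior cutoff and its neighbours.
4. Refit by state, sorting both current and past trials without renumbering lags. Expect wide intervals, since engaged errors are only about a seventh of trials.
5. Repeat everything on simulated mice that change state but have no history effects, because removing repetitive runs could itself produce switching.

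Put pooled and per-state weights side by side in the chapter, and claim switching only where it outstrips the simulated amount.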